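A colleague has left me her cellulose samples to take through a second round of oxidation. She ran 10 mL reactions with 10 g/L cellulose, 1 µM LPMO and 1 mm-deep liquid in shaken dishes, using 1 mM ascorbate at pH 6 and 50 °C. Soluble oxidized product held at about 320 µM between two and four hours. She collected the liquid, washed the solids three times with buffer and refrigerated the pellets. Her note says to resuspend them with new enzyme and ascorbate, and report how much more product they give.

These pellets have been washed three times, so whatever ascorbate survived the first round has left with the liquid. That settles what they need.

Had I been given the intact suspension, I would have hesitated. A plateau at about a third of the starting ascorbate can mean that the enzyme failed with reductant still present. In that case enzyme alone may restart things, and piling on more ascorbate can reduce the yield. Here there is no leftover pool to draw on or add to. Supplying 1 mM simply restores the starting conditions, so I'll follow her note.

First I'll resuspend each pellet in pH 6 buffer, leaving room for additions within a final volume of 10 mL. I'll take a small, well-mixed sample and filter it as my baseline, in case any soluble product carried over.

Then I'll add copper-loaded LPMO to 1 µM. Some old enzyme may still be stuck to the cellulose, but I can't count on it being active. I'll make the ascorbate stock fresh, add it to 1 mM to start the reaction, and shake at 50 °C with access to air, keeping the dishes covered and humidified to limit evaporation.

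I'll sample at two and four hours to match her timings, and filter each sample promptly. The filtrates and the baseline get digested with endoglucanase, and I'll quantify the oxidized dimers and trimers chromatographically against standards.

For the report, I'll correct for dilution, subtract the baseline and multiply the concentration by the reaction volume. That gives the amount released in round two, which I'll list beside her first-round amount. I'll label both as soluble product, since this assay misses oxidized sites that remain on the solid.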